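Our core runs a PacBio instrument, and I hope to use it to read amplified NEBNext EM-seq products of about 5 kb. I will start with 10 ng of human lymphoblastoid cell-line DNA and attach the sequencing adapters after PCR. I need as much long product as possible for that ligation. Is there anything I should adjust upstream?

Adjust the denaturation. Small inputs of long DNA yield more amplified product with roughly 67% formamide at 80 °C than with the stock 20% at 85 °C, and that gain comes before any sequencer is involved. Following TET2 and the bead wash, collect your DNA in 6.6 µL of elution buffer plus, once it is off the beads, 13.4 µL of formamide. Incubate at 80 °C for 10 minutes and plunge it into ice. APOBEC tolerates the diluted carryover, so omit further cleanup and add its reagents to 100 µL.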